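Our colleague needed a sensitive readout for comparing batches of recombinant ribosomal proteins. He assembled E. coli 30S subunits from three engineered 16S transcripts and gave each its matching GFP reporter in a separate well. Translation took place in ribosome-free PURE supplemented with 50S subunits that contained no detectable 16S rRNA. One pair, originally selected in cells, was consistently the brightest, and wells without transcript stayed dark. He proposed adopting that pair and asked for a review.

His choice is sound, and he should go ahead.

Brightness can mislead when new subunits work beside native 30S subunits, for example when native ribosomes are needed to make a ribosomal protein in the same tube. Those ribosomes may read the reporter, and even modest leak can obscure the output of weaker reconstituted particles. The amount differs between labs, so anyone using such a mixture should test the reporter against their own native ribosomes first.

His translation mixture, however, was made without ribosomes, and the added 50S brought no detectable small subunits. The only 30S particles in each well are the ones he built, as the dark blanks support. Redesigning the binding site to exclude native ribosomes could cost him signal and would gain him nothing.

He can run the batch comparison in the usual way.

1. Use one preparation of the chosen 16S transcript throughout, retaining any changes at positions 722 and 723 that belong to the selected design.
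2. Assemble subunits with each protein batch in replicate, holding RNA concentration, protein concentration, buffer and incubation constant.
3. Add equal volumes to the same ribosome-free PURE, with identical amounts of 50S and matching reporter.
4. Include a blank without 16S for each batch, and put a trusted reference batch on every plate.
5. Follow fluorescence for four hours at 37 °C, keeping readings within the detector's range.
6. Subtract each blank, then divide by the corrected reference signal at a time when the curves are still rising.

The resulting ratios compare the translation activity that each batch supports. The brightest pair suits this job because it makes poor batches easier to measure above the blank.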